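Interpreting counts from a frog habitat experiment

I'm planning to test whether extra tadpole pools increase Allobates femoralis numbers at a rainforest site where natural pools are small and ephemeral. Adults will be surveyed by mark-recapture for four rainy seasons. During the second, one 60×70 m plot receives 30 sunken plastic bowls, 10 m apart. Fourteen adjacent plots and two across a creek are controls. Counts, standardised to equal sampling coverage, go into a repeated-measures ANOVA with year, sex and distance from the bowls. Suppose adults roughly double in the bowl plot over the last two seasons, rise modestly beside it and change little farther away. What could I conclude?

My first worry is rainfall, since two wet years could raise numbers without any bowls. But rain falls on all seventeen plots, so a good year should lift the distant ones too. To mimic this pattern, it would have to favour the one treated plot, starting just when the bowls' first offspring could mature. A local hollow or treefall could do that, but it would be quite a coincidence.

Next I follow a frog into the count. A tadpole carried to a bowl may die, metamorphose and settle nearby, or disperse. An adult counted there may therefore be a local recruit, an immigrant or a resident that survived longer. If the bowls merely drew in neighbours, I would expect a dip next door, yet those plots rise. That favours real gain with spillover, although small losses spread over many plots could go unnoticed. Marks will reveal moving adults, but not where unmarked juveniles originated.

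Finally, the frog has to be caught. Bowls could make adults more conspicuous, but males already advertise loudly, and mark-recapture with equal coverage leaves little room for a spurious doubling.

I would conclude that the bowls very probably increased local adult numbers, consistent with tadpole pools limiting this population. The evidence is the year-by-distance interaction, with the adjacent plots treated as partly exposed and the distant and cross-creek plots as the baseline. With one treated plot, the effect size belongs to this site. Extra local recruitment is the likeliest mechanism, but establishing that would take parentage data or tracking of juveniles.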